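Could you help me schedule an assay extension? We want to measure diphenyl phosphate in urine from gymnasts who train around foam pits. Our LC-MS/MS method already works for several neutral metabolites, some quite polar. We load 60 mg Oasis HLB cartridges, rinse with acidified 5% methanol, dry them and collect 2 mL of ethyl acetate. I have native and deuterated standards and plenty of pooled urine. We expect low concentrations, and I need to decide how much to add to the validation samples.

Settle the cartridge first, because your conditions may lose most of the diphenyl phosphate even though the neutrals recover well. That warning rests on little data, so verify it with this plan.

1. Run HLB alongside Bond Elut Plexa. On each, process pool blanks, three portions fortified before loading and three fortified after elution. Include the entire panel, since Plexa may rescue the phosphate yet sacrifice your polar neutrals.
2. Compute recovery as 100 × area fortified before / area fortified after. Follow the deuterated compound if the pool contains native diphenyl phosphate.
3. Trace anything missing. Analyte in the load effluent or rinse was poorly retained, while analyte released by a further elution with ammoniated methanol was incompletely eluted.
4. Change the sorbent or try another eluent to cure large losses, giving priority to your lowest-level targets.
5. Confirm precision near the bottom of the range. In both dilute and concentrated urine, obtain the matrix factor by dividing the post-extraction spike area by the solvent standard area.
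6. Choose validation levels from fractional recovery multiplied by matrix factor, which tells you how much of the solvent signal will survive.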